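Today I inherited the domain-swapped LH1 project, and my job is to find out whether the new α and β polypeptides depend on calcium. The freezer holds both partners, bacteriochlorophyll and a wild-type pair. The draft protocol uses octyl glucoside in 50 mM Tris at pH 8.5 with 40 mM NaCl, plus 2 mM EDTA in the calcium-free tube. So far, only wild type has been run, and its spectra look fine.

My answer will hinge on the calcium-free tube, so weak assembly must have a chance to show there. Summing molarity times charge squared and halving gives an ionic strength of 0.055 M for the Tris and NaCl. The highly charged EDTA takes that past 0.06 M, which could silence a barely stable pair. I would then mistake a helper for a requirement. Those wild-type spectra cannot settle this, since wild type copes with much more salt.

I'll drop the NaCl and stay close to 0.02 M, counting any EDTA I keep. Weighing 435 mg Tris base and 221 mg of the hydrochloride for 100 mL spares me the ions from titration.

Next I'll find the best B820 while taking the detergent from 0.9% toward 0.64%. I'll refrigerate three shares at 4 °C: untreated, with 5 mM CaCl₂, and with an ionically equivalent 15 mM NaCl.

If calcium-free complexes form, I'll quote calcium's fold effect, normalized to free pigment, with the ionic strength. If not, I'll write "undetected under these conditions". Little is known about how constructs differ, so I'll also measure this pair's salt tolerance.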